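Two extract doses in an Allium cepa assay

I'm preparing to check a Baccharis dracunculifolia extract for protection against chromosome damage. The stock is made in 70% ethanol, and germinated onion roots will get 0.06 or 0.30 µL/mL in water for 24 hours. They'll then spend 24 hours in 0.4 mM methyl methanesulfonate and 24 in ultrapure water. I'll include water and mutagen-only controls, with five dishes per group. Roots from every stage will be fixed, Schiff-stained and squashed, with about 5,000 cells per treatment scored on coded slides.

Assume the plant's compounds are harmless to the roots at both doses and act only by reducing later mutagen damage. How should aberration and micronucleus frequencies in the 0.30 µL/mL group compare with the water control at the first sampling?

Both frequencies should be about the same as in the water control, at low background levels with ordinary variation between dishes.

The first sampling comes before methyl methanesulfonate exposure, so there is no induced damage for the extract to reduce. The only other addition is ethanol from the stock, which could matter if it were concentrated enough to injure dividing cells. However, 0.30 µL/mL of a 70% stock gives just 0.021% ethanol by volume, far too little to expect detectable chromosome damage in 24 hours.

Any protection should appear at the later samplings, as fewer aberrations and micronuclei than in the mutagen-only group.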